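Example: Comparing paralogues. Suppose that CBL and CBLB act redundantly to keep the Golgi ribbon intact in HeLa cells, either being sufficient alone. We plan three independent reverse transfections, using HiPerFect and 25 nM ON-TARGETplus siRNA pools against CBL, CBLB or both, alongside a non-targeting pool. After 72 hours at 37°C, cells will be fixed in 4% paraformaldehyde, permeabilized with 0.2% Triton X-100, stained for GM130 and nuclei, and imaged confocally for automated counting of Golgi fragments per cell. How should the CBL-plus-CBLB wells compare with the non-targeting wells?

If I imagine this experiment wrongly concluding that neither protein matters, with healthy cells and compact ribbons in the non-targeting wells, the step I would trace it back to is depletion. Nothing planned measures how much CBL or CBLB remains. Since either is sufficient, poor knockdown of just one could preserve the ribbon in the double wells.

How likely is that here? HeLa cells transfect readily, pooled siRNAs make an entirely ineffective reagent unlikely, and 72 hours allows roughly three divisions to dilute existing protein on top of its normal turnover. Even if 25 nM is the total, 12.5 nM per pool is ordinarily an effective dose. My rough expectation is 70 to 90% depletion, largely in the same cells, because both pools arrive in the same complexes. To erase the effect, one pool would have to fail badly, or a small residue of protein would have to do the whole job. Nothing here points to either, so I expect residual protein to soften the phenotype without hiding it. I would want an immunoblot for both proteins before believing a negative result.

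I also wonder about a misleading positive, since mitotic and dying cells disperse their Golgi, and the non-targeting wells would not reveal an increase confined to the double knockdown. But mitotic cells normally make up only a few percent of the culture. Shifting the typical cell's count would take substantial arrest or death, which the nuclear stain would make obvious.

Given the assumed redundancy, I expect the CBL-plus-CBLB wells to show clearly more GM130-positive fragments per cell than the non-targeting wells, with the connected perinuclear ribbon broken into smaller, separate pieces. Some poorly transfected cells will retain intact ribbons, and both single knockdowns should look close to the control.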